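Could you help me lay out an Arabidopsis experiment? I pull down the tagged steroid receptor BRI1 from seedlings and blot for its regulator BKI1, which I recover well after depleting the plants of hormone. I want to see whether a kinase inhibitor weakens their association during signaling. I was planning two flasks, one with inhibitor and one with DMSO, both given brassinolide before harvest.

Start with a time course of brassinolide alone, because the hormone drives BKI1 off BRI1. An inhibitor that stops this departure would leave you more complex than DMSO does, and extraction need not erase that difference. Two flasks cannot separate this from tighter binding beforehand. Once you know when release finishes, harvest four at that time: DMSO and inhibitor, each with and without hormone. Use three independent batches. Express BKI1 per precipitated BRI1, setting hormone-free DMSO to 1. If the inhibitor leaves that baseline intact but shrinks the hormone-induced drop, it is blocking release.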